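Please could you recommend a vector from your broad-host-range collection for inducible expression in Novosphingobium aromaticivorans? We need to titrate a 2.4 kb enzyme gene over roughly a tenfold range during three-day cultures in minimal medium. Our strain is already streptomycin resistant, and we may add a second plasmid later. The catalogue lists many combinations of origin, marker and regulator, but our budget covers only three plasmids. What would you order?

My first choice would be a pBBR1 origin with kanamycin resistance and a LacI-regulated promoter. IPTG is not consumed, so it suits three-day cultures. I would order these three combinations, or their closest matches:

- Use pBBR1, kanamycin and LacI/Ptac as the main vector, accepting some uninduced expression.
- Add pBBR1, kanamycin and the cumate-responsive CymR system, which gives tight, graded control in sphingomonads. Check that induction lasts, because your organism degrades many aromatics.
- Take RK2, gentamicin and LacI/Ptac as a lower-copy fallback if the enzyme is burdensome. It is also compatible with pBBR1, so it could become your second plasmid, although you would need different regulators for independent control.

Avoid streptomycin markers, and skip systems induced by benzoates, salicylate or vanillate, since those inducers may be metabolised. Choose versions with oriT so that you can conjugate them and counterselect a sensitive E. coli donor with streptomycin.

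Start with kanamycin at 50 µg/ml, and before ordering, check that kanamycin and gentamicin each stop your strain promptly in your minimal medium. Your 2.4 kb insert will fit comfortably in any of these backbones.

Before cloning the enzyme, test a fluorescent reporter in your minimal medium with 0, 10, 30, 100, 300 and 1,000 µM IPTG, or 0 to 100 µM cumate. Read it daily, ideally by flow cytometry, to confirm that the tenfold range holds and cells respond uniformly. Plasmid maintenance can change with the cargo, so check the enzyme construct itself by qPCR on day three, and try another marker if it falls below one copy per chromosome.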